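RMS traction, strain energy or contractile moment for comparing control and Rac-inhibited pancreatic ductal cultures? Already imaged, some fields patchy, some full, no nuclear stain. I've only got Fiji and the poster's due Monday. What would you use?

I'd use RMS traction within the cell-covered area. Total strain energy depends on coverage, and contractile moment only makes sense for isolated cells or whole colonies.

In Fiji, run the PIV and FTTC plugins with identical settings throughout. Outline the cells in brightfield, scale the outlines to the traction magnitude map, square the map, measure the mean inside them and take its square root. You don't need nuclei for that.

Free edges often pull hardest, and control traction can drop as a sheet closes, so the inhibitor's effect might even reverse. Compare patchy fields at similar coverage and fully closed fields separately, especially if Rac inhibition changed coverage. If time runs short, use just the full fields, provided both groups have enough, and limit your conclusion to closed monolayers.

For the poster, plot absolute traction, split by coverage to show which group shifts. Use one point per gel in each category, coloured by experiment, beside two representative maps on the same scale.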